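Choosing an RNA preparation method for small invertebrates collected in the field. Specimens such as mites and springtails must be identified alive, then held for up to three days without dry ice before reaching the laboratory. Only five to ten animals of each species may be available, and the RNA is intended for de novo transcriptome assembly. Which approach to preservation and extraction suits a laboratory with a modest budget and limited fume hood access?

I would crush the animals in DNA/RNA Shield immediately after identification, then extract with a low-input silica column kit such as Quick-RNA Microprep. This covers three days at ambient temperature and needs no phenol or fume hood.

1. Pool each species from one site in 100 µL of Shield. Photograph the animals first, and keep an ethanol voucher if you can spare one.
2. Grind with a tight-fitting disposable pestle, checking under magnification that every body is broken, because their cuticles keep preservative out. Rinse the pestle into the tube with another 100 µL.
3. Transport in a cool box, then freeze at −80 °C or extract directly.
4. Digest with proteinase K as the kit directs, purify with DNase treatment, and elute in 10 to 15 µL.
5. Expect nanograms, and use an oligo(dT) low-input library method such as SMART-Seq. Aim for 30 to 50 million 150 bp read pairs per species.

Judge quality from a Pico chip trace rather than RIN, since arthropod 28S rRNA often splits on heating. Rehearse the whole process on a common species.

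For hardy species, live transport on damp plaster and charcoal is cheaper and lets the gut empty, reducing food sequences. RNAlater works if each animal is punctured, but intact specimens float and are easily lost.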